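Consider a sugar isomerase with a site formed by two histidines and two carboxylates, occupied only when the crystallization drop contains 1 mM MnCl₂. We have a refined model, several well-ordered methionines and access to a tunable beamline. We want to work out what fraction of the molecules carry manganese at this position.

An anomalous peak averages over many molecules, so each element contributes its occupancy q times its scattering factor f″. Adventitious zinc binds such ligands tightly and needs a term even when filling requires MnCl₂:

A ≈ q(Mn)f″(Mn) + q(Zn)f″(Zn).

Sulfur supplies the scale, giving A = f″(S) × site peak / mean sulfur peak. Use one crystal, low dose, and common phases and resolution.

| keV | f″(S) | Expected A |
|---|---|---|
| 6.50 | 0.8 | 0.5q(Mn) + 1.0q(Zn) |
| 6.60 | 0.8 | 3.9q(Mn) + 1.0q(Zn) |
| 9.60 | 0.4 | 2.1q(Mn) + 0.5q(Zn) |
| 9.70 | 0.4 | 2.1q(Mn) + 3.9q(Zn) |

With both occupancies at 0.5, the first two rows give 0.75 and 2.45. That threefold rise is easily mistaken for proof of pure manganese.

Subtracting within each pair cancels the other metal:

q(Mn) ≈ [A(6.60) − A(6.50)]/3.4

q(Zn) ≈ [A(9.70) − A(9.60)]/3.4.

Thus it takes the second pair to identify zinc. Any further metal seen by fluorescence at 12 keV needs its own term and pair. The occupancies remain rough because sulfur peaks are weak and B-factors differ.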